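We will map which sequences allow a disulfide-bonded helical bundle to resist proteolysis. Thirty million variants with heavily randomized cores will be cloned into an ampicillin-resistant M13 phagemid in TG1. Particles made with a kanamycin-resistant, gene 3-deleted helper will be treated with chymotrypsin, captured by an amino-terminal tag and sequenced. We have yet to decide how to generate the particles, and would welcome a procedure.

This design deliberately includes many badly behaved proteins, and puts their genes in vehicles that can enter the cloning host. If that host also does the manufacturing, the burden of one bad construct may be shared far beyond the cell that first held it.

Here the likely burdens are misfolded bundles, and the way in is TG1's F pilus. Ordinary superinfection can leave such a library orders of magnitude below its parent in titer, so a wild-type pilot would offer little assurance. Your map could lose variants before they ever met the protease. Reinfection remains a hypothesis, since the remedy changes both the strain and the delivery of helper.

I recommend specifying production in F-negative cells that already contain the helper. Transform DH5alpha with helper DNA, since it cannot be infected, and make it electrocompetent. Grow the TG1 library without helper, purify the plasmids, and electroporate enough for 90 million transformants, which retains about 95% of an even pool. After recovery, grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin. Titer and recover on TG1, and sequence the pool before and after packaging so that production losses are not scored as protease sensitivity.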